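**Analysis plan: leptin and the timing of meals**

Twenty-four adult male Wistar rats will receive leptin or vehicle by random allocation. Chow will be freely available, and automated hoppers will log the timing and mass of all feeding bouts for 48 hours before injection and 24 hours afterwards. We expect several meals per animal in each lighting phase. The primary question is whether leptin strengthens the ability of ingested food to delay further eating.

Satiety will be estimated by regressing intermeal intervals on modelled gut fullness. The satiety ratio will not be an endpoint, because its denominator omits residual food and it confounds baseline waiting with fullness-dependent delay.

Fullness will be set to zero after a long pretreatment pause. Across each gap without eating, it will fall from x to max(0, √x − k × gap/2)², and each bout will add its mass. A single k, selected by prediction of held-out vehicle intervals, will apply to both groups.

Every complete post-injection interval will be paired with fullness at the end of the preceding meal. We will fit `interval ~ fullness * treatment + (1 | rat)` separately by lighting phase, carrying fullness across transitions. The main contrasts will be the difference in slopes and in predicted intervals at matched fullness.

Fits will be checked against moving averages and repeated at 0.5k and 1.5k. Meal termination will be analysed separately by logistic regression on fullness. Without independent emptying measurements, a steeper slope will not be attributed specifically to increased sensitivity.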